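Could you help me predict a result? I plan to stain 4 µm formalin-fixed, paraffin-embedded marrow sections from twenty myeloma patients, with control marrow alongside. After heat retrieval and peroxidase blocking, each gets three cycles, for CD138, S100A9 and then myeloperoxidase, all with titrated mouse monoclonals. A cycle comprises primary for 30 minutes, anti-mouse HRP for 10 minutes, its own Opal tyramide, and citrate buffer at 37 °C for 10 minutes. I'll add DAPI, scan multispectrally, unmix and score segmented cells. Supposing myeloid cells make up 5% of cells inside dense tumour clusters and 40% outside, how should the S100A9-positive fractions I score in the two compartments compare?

If each dye reported only its own antibody, you would score up to about 5% S100A9-positive cells inside clusters and 40% outside. You might wonder whether heavy CD138 tyramide deposits could mask myeloid staining and lower the first figure, but that mainly affects targets close together on the same cell, and these are largely on different cells.

The interference that matters comes from your stripping step. Citrate at 37 °C for 10 minutes will not remove bound antibodies or reliably inactivate HRP, which normally takes near-boiling heat. Because all three primaries are mouse, the second application of anti-mouse HRP can also bind the retained CD138 antibody. The Opal intended for S100A9 will therefore deposit on plasma cells as well as myeloid cells, and the myeloperoxidase dye will mark both earlier targets. Unmixing cannot correct this, because the dye really is there.

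I would expect your comparison to reverse. Most cells inside clusters, potentially nearly all, will score S100A9-positive, against roughly 40% plus any scattered plasma cells outside. The exact figures will depend on your threshold, and a membranous pattern matching CD138 will be the giveaway.

Before using the patient sections, strip at about 95–100 °C for 15–20 minutes between cycles. Then run a myeloma section through CD138 staining, stripping and a second cycle with no primary. The second channel should be blank, and the next stripping step should pass the same test.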